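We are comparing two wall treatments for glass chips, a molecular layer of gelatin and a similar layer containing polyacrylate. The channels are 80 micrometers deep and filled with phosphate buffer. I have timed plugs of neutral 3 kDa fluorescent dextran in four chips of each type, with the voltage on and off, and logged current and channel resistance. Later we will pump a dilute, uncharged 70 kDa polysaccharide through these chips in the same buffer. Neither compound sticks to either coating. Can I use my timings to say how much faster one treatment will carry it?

Timings like yours arise because a charged wall attracts a thin layer of counterions, which move in the field and drag the liquid along. Outside that layer, the buffer travels at nearly uniform speed and carries neutral solutes with it.

Tracer size becomes a concern when molecules have to pass through a polymer network. In a channel filled with crosslinked gelatin, large dextrans can lag behind small ones, and blending in polyacrylate can reverse the order. Your channels are filled with buffer, and the polymers only line the walls. The opening is thousands of times wider than either solute, so there is no mesh to sort them. You can use the 3 kDa data without a size series.

1. Calculate each chip's field as E = IR/L from the current, channel resistance and channel length.
2. Measure the velocity of the plug's center over equal intervals with the voltage on and off. Diffusion broadens the plug without shifting its center, so drift with the voltage off usually indicates unequal reservoir levels.
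3. Work out μ = (v_on − v_off)/E, keeping the sign, since a coating can change the direction of flow.
4. Take the mean and standard error for each set of four chips, and divide the means to compare the treatments.
5. Predict the polysaccharide's travel time over a distance d as t = d/(|μ|E), using the field you intend to apply.

The larger molecule will diffuse less, but the center of its plug should arrive on the same schedule. Keep the pH and ionic strength unchanged, because both affect flow at the wall.

Reports of size effects inside gels are limited and inconsistent, so test for them directly if you ever fill these channels with gel. For the present chips, go ahead with your ratio.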